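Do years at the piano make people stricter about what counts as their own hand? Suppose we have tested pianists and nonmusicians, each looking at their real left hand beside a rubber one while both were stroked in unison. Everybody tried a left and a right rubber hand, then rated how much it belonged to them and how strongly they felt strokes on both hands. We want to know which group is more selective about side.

These ratings arise from two experiences that can come apart. Synchronous stroking can produce touch on both hands with either model, whereas belonging depends more on the side matching. Blend them, and you dilute each person's selectivity before the group comparison even begins. So use only the belonging rating, subtract mismatched from matched for each person, and compare those differences between groups with a two-sample t-test. Plot the touch differences separately for each group, because support for touch ignoring side is still tentative, and pianists might differ.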